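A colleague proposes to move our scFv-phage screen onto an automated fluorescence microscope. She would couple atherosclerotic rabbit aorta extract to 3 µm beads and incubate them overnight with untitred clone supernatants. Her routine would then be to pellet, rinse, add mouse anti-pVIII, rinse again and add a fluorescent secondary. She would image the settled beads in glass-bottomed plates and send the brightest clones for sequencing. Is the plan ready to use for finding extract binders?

I would change one thing before she starts: drop the pelleting and rinse that come before anti-pVIII.

In flow cytometry with this extract on 300 nm magnetic beads, spinning ahead of the antibody, without washes, drives up background and variability between 10^9 and 10^10 pfu/mL. Washing on both sides of the antibody, as she proposes, also appears to leave high background at the top titre, though that is less firm. Phage with no scFv produce this signal, so choosing the brightest wells can mean choosing the most productive cultures. Adding antibody to the unseparated mixture keeps background low and stable over 10^8 to 10^10 pfu/mL.

A microscope will also register nonspecific stain on a bead, and her titres will be unknown, so she faces the same risk. Because her beads and instrument differ, she should take the following as a starting protocol and check it on one plate.

1. Dispense 40 µL of beads, with about 200 ng of protein, and 100 µL of supernatant per well. Include both scFv-free phage and a known binder at 10^8, 10^9 and 10^10 pfu/mL.
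2. Leave overnight at 4°C.
3. Add anti-pVIII directly, at 1 µg/mL, for an hour at room temperature.
4. Pellet the beads and wash once in PBS. The flow protocol uses 8,000 × g for 10 minutes, which needs suitably rated vessels.
5. Stain with Alexa 488 anti-mouse at 3.75 µg/mL, remove unbound secondary for imaging, and use one exposure throughout.
6. Calculate the geometric mean bead intensity for each well. Confirm that the scFv-free series is low and flat. If the binder's ratio to it shrinks at high titre, antibody titration is the first thing to try.
7. Use twice the averaged control intensity as the initial cutoff.

Once that plate passes, she should screen the collection in this order, then titre and sequence the hits and test them on sections.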